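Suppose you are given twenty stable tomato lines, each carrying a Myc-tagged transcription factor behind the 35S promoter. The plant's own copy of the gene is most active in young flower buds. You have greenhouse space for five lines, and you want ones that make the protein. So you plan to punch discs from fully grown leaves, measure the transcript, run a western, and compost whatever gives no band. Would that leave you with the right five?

It might, but find out before you compost anything. A blot shows how much protein has accumulated, and a cell can make a protein without accumulating it. In wheat that constitutively expresses HA-tagged PLATZ1, expanded seedling leaves are full of transcript and do translate it, yet the lane is empty. The proteasome is partly responsible. Take the shoot apex with its nodes, or a young stem, where the native gene is active, and you get a band with no inhibitor at all. If that difference comes from slower breakdown in those tissues, you can imagine a tomato regulator being similarly spared in buds. Whether yours turns up there is something a small pilot has to tell you.

So start with one transcript-positive line. Extract grown leaves and young buds, and load equal total protein. Beside them, put the same two tissues from untransformed tomato, to expose cross-reacting bands, and a known Myc-tagged protein, to show that detection works. This gel matters more than anything else you will do, since it chooses the tissue for the whole screen.

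Next, should the leaves have transcript but no band, make leaf protoplasts from that stable line. Give half 50 µM MG132, a proteasome inhibitor, and half the same volume of DMSO. Extract at zero, two and four hours, and blot. A band that emerges only with inhibitor tells you those cells make the protein and the proteasome helps remove it.

Could you just transfect ordinary protoplasts instead? That would not settle it. Transfected wheat leaf protoplasts give a strong PLATZ1 band from the very construct that gives none in expanded leaves of stable plants.

Finally, sample all twenty lines at one stage, in a tissue that gave a clear, specific pilot band, using leaves if they passed. Choose your five from that blot, and hold any transcript-rich line with blank leaves until you have tried both buds and MG132.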